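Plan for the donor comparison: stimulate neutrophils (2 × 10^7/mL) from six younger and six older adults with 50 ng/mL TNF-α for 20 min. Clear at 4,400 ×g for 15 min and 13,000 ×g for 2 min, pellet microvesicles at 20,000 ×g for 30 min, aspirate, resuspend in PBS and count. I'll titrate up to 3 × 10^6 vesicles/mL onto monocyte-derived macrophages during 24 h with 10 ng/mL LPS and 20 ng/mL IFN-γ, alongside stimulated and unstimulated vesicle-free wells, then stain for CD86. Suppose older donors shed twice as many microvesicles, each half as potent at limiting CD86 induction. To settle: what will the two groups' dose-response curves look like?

Let's start with the x-axis, which is vesicles per mL. Because we count before dosing, the older donors' doubled yield just gives us more stock. What reaches the curve is potency per vesicle, so we need two older vesicles to match one younger vesicle.

Could something else in the pellet be acting? Most exosomes stay in suspension after 30 minutes at 20,000 ×g, and soluble proteins come along mainly in the residual liquid. If we leave roughly 10–20 µL from each mL, we carry 1–2% of the soluble material, which is then diluted into the wells. That includes at most about 0.5–1 ng of added TNF-α, while macrophages given LPS and IFN-γ typically make several ng/mL or more themselves. Carryover would have to rival the vesicles' activity to reshape the curves, which is unlikely after removing so much supernatant.

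So we expect both curves to fall from the stimulated, vesicle-free CD86 level, with the older curve shifted twofold to the right, about 0.3 log units. Older vesicles at 3 × 10^6/mL should match younger ones at 1.5 × 10^6/mL. The curves should share a plateau, though our range may not reach it. They would overlap only if we replotted dose per producing neutrophil, where doubled yield cancels halved potency.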